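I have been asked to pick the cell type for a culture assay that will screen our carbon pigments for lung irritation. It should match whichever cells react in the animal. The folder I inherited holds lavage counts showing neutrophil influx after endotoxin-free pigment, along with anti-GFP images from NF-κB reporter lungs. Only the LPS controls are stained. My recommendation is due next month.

Ordinarily I would choose whatever turns GFP-positive, but mild inflammation can leave every cell unstained, responders included. LPS proves only that strong activation shows up, so these images eliminate no candidate.

I'll purify type II cells and neutrophil-free macrophages from pigment, vehicle and LPS mice at several early times, then run qPCR for targets including Cxcl1, Cxcl5, Tnf and Nfkbia. After normalising to Actb and Hprt, I'll compare each population with its own vehicle control. Cells that reproducibly induce several genes go into my assay, with or without reporter signal.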